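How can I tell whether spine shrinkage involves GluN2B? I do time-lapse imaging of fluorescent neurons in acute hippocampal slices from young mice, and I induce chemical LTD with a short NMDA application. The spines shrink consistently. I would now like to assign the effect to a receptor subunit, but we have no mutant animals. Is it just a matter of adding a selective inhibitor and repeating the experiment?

That works only if the inhibitor acts at the right place. Use 2 µM conantokin-G, which competes for GluN2B's glutamate site. Add it 40 minutes before recording and leave it in throughout, with vehicle slices alongside.

The reason is that agonist-bound GluN2B signals shrinkage through its tail without needing to pass ions. Ro 25-6981, the standard selective drug, turns down current from an allosteric site. Even a dose that cuts the response in half lets spines shrink, so GluN2B looks irrelevant when it is required.

Collect 30 minutes of baseline, apply NMDA and follow the spines for an hour. Express background-subtracted, brightness-corrected spine fluorescence relative to baseline, discard runs with over 7% fitted baseline drift, and compare animal averages over the final ten minutes. Dependence on GluN2B should appear as a loss of roughly three-quarters of the shrinkage.

Don't use LTD as a proxy, since GluN2A inhibition weakens depression while sparing shrinkage. Also keep your claim modest, because the peptide inhibits mixed GluN2A/GluN2B receptors too and its selectivity isn't fully mapped.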